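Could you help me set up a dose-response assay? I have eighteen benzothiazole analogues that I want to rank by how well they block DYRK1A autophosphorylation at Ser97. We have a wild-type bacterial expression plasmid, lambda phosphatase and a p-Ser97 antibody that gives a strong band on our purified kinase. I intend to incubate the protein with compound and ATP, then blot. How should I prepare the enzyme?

Ser97 is phosphorylated once, during folding, so phosphatase-stripped mature DYRK1A will barely regain it. Make the activation-loop phosphomimetic Y319E (or Y319D), and express it from a cold-shock vector in E. coli with 1 mM IPTG for 24 hours at 6 °C. Cold holds the reaction back, while the mutation mimics the tyrosine phosphorylation it apparently requires. Cold-expressed wild type gains no signal, and acidic Tyr321 mutants aggregate. Purify cold, skip the phosphatase, and confirm that p-Ser97 rises after two hours at 37 °C with 100 µM ATP before testing your analogues.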